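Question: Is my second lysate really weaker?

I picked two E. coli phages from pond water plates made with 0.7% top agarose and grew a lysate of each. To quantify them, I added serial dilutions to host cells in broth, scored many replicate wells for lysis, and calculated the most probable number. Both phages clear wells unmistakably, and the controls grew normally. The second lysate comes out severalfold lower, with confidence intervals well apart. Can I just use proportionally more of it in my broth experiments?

Best answer: Yes. A severalfold shortfall can be an artifact when the number comes from plaques in a 0.5-0.75% overlay. Even dilute agarose can give fewer plaques than equally dilute agar, at half the width or less. In that case you would replate in 0.3% agar and confirm that the count levels off as the gel softens.

Your numbers came from broth, however. The agarose was used only for isolation and played no part in the measurement. Report both estimates with their intervals, and calculate each volume as infectious units wanted divided by infectious units per milliliter.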